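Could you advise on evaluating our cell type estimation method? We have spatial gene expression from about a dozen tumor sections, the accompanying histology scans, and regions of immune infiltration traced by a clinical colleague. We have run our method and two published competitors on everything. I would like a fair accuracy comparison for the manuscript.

The standard practice is to call traced spots positive and all others negative, but tracing can miss entire infiltrates, so a method gets punished for discovering them. In theory, with only half the true positives traced, even a perfect detector has an average precision near 0.5.

I would therefore test the reference first. From every section, including any without tracings, select untraced spots whose estimate exceeds that section's Q3 + 1.5 × IQR. Do this for all three methods so yours gains no advantage. Add a matching number of random spots and a sample of traced ones. Ask a different pathologist to score spot-sized crops from 1 to 3 for infiltration, in shuffled order, with groups and estimates hidden. Omissions are indicated when selected spots score like traced ones and exceed random ones by a one-sided rank-sum test.

Having agreed beforehand which grade is positive, report accuracy with the original labels, with reviewed spots corrected, and with disputed spots removed. If the order of the methods changes, describe the comparison as unresolved.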